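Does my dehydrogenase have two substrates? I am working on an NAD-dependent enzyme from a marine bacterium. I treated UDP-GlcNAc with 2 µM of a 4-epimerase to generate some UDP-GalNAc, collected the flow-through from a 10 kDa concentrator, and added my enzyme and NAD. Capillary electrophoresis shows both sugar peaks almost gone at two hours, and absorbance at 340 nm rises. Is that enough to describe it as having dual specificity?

Not yet. Any epimerase in your flow-through would turn the rejected isomer into the accepted one as it was used up, giving the same disappearance and the same NADH signal.

Very little is needed. Below saturation, the rejected isomer's half-life can be as short as 0.69/((kcat/Km) × [epimerase]). If 0.5% of yours got through, that is 10 nM, and an assumed kcat/Km of 100,000 per molar per second gives roughly 12 minutes.

How often filters fail like this is unclear, since the evidence comes from one system. Check yours, whatever its cutoff. Push the flow-through away from equilibrium with fresh UDP-GlcNAc and look for new UDP-GalNAc over two hours without dehydrogenase. If it appears, switch removal methods until that test is negative and the sugars remain intact.

Then identify the oxidised products across a time course. Dual specificity predicts two, unless oxidation erases the stereocentre that distinguishes the sugars. Watch for comigration too. Finally, assay each pure sugar without epimerase, matching its loss to product and NADH against a blank. If each is converted directly, you have your claim.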